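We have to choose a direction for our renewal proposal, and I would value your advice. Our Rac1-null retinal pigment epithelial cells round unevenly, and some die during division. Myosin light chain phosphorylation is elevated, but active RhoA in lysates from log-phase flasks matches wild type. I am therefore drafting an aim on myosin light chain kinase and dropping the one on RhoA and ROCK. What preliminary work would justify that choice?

Keep both aims until you have measured RhoA in G2. Rac1 loss can activate it shortly before mitosis, and only a minority of a log-phase flask is at that stage. The ratio you observe is approximately 1 + f(k − 1), where f is the affected fraction and k its fold increase. Doubled activity in a fifth of your cells would add just 20%.

1. Pilot the arrests below in both genotypes. Use DNA content to find the shortest treatments that enrich them equally without killing cells.
2. Plate for matching, subconfluent density at harvest, with unchanged serum. Starvation would drain the G2 population.
3. Schedule three conditions to end together. Give the asynchronous cultures vehicle. For G1/S, apply 2 mM thymidine for 16–18 hours, release for 8–9 hours, and block again. For G2, apply about 9 µM RO-3306 for 16–20 hours. Avoid nocodazole, which holds cells in mitosis, where yours die.
4. Collect G2 cells while still blocked or immediately at washout. Mutants can reach mitosis within about a quarter of an hour, well ahead of controls.
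5. Lyse quickly on ice, equalize protein, and compare null with wild type within each condition. Perform at least three independent experiments.
6. Blot matched samples for cyclin E at G1/S, cyclin B1 with little phospho-histone H3 in G2, and cleaved caspase 3 for death. Include total RhoA and the phosphorylated-to-total myosin light chain ratio.
7. Test whether Y-27632 or 5 µM blebbistatin improves rounding, including in unsynchronized divisions, since arrest can itself change signaling.

A G2 excess together with rescue by Y-27632 would support the RhoA and ROCK aim, with GEF-H1 knockdown as the next experiment. Blebbistatin rescue alone cannot separate your aims, because both converge on myosin. The G2 precedent rests on a single drug-synchronized model, so inspect every fraction. If none differs and ROCK inhibition fails, your alternative becomes more attractive.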